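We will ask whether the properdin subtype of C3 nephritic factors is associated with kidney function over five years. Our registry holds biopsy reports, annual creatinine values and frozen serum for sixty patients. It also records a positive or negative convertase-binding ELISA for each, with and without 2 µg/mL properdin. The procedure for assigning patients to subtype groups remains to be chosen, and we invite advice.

The existing records will be tempting, but they are thresholded measurements of a proxy, taken at just one dose of the variable that defines your groups. Records of that sort cannot distinguish indifference from a substantial but incomplete response. Unlike cases end up pooled, which can blur any difference between them.

In this registry, patients positive under both conditions would naturally be grouped as independent. Yet most properdin-inhibited antibodies also remain positive at 2 µg/mL, which is less than blood contains. Their clinical significance is unknown, and your study would lose its chance to examine it.

Do not equate retained ELISA positivity with independence. Budget for retesting the frozen sera, each mixed equally with normal serum, in convertase stabilization time courses with and without a properdin inhibitor. Form three groups, according to whether activity appears only with properdin available, only with it blocked, or both ways. Confirm with purified immunoglobulin in normal and properdin-depleted serum. Add binding titrations spanning zero, 0.5–4 µg/mL and higher, calibrated against functionally typed references, and settle any intermediate curve by the functional result.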